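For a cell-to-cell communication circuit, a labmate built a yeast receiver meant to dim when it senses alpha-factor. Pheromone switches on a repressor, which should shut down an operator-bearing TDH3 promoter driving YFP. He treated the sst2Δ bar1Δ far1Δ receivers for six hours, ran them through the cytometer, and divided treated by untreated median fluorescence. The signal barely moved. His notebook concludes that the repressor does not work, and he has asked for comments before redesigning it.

Compare the receiver with an identically treated strain whose TDH3-YFP lacks the operators, with both signals divided by side scatter. His analysis assumes that an unrepressed reporter would hold steady. In sensitized yeast, however, pheromone can increase reporter per cell around three- to fourfold independently of the promoter, and removing Far1 does not prevent this. A flat signal could therefore conceal substantial repression.

He should match the control's locus and background, ideally add a PGK1-YFP strain, and treat nonfluorescent cells in parallel. With shmooing cells retained in the gate, he should subtract the background for each treatment, divide by linear side scatter, and take the treated-to-untreated ratio. The constitutive strains must return to roughly one for that correction to be credible. Dividing the receiver's raw ratio by their raw ratio, with uncertainty from both, provides a cross-check.

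A corrected value clearly below one suggests that the repressor works, which YFP mRNA can confirm. He should report the raw value too, since a circuit that needs less protein per cell has still missed its goal.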